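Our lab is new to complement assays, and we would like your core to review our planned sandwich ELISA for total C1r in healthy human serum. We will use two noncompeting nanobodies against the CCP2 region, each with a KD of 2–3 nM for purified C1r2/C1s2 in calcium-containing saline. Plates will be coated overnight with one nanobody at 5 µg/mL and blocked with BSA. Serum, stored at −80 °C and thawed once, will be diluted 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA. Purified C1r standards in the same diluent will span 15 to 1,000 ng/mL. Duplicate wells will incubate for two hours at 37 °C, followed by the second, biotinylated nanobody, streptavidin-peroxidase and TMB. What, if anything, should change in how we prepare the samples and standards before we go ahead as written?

Your dilution looks suitable. Serum C1r is roughly 35 to 50 µg/mL, so dividing by 100 gives 350 to 500 ng/mL, within your curve. One thaw is unlikely to matter, and your nanobodies do not compete with each other.

The harder question is whether C1r is equally accessible in samples and standards. Your standard is free C1r, whereas most serum C1r sits with C1s and C1q in the calcium-dependent C1 complex. Binding to purified C1r2/C1s2 shows that C1s does not block either epitope, but that preparation lacks C1q. In whole C1, the surrounding collagen stems could hinder capture or detection at CCP2.

Would your diluent take C1 apart anyway? PBS has no added calcium, but it has no strong chelator either, and serum contributes about 2.4 mM / 100 = 24 µM. Dilution and warmth may therefore give only partial dissociation. The risk is an underestimate despite an excellent standard curve and tight duplicates. Even spike recovery could pass, because added free C1r may be detected while the endogenous protein stays hidden.

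EDTA disassembles C1 and brings serum C1r closer to the form of your standard. CCP2 does not itself depend on calcium, so both epitopes should survive, although your affinities were measured with calcium present.

I would therefore add 10 mM EDTA, at pH 7.4, to the diluent for both serum and standards, preincubate both for 30 minutes at room temperature, and keep EDTA present during capture. On the first plate, run the standards and a few serially diluted sera in both EDTA diluent and calcium-containing Tris-buffered saline. I expect EDTA to preserve the standard signal and give parallel serum curves with equal or higher readings. I am fairly confident that this is the sounder measure of total C1r, though whether C1q actually masks your epitopes remains unknown.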